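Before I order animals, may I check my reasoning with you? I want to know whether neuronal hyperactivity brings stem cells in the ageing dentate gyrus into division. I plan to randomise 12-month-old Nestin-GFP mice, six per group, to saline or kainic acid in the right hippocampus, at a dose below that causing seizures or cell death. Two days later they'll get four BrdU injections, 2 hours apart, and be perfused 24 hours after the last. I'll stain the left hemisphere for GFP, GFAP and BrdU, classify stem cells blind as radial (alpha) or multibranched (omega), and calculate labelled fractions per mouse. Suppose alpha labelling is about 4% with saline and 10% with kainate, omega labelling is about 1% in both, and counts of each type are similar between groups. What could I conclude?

Let's lay out the clock first. Four injections span six hours, and each supplies BrdU for roughly an hour or two, so we catch cells in S phase over about eight hours. The following day allows roughly one division. Some labelled daughters will lose their radial identity, but there is little time for repeated expansion. Could slower S phase mimic recruitment? If it normally lasts roughly eight hours, we would need it to stretch to over thirty to raise labelling 2.5-fold, which is unlikely. DNA repair is also a poor explanation for strong nuclear labelling opposite a non-lethal injection.

Next we count cells. The pool is depleted at twelve months, so suppose we score roughly 150 alpha and 100 omega cells per mouse. We would see about 6 versus 15 labelled alpha cells, or 36 versus 90 per group, which is a workable difference. For omega we would see only about one per mouse, so a doubling could easily be missed. Sampling more sections would help. Similar totals also argue against selective loss or reclassification, since shrinking the denominator enough would require about 60% of alpha cells to disappear.

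Finally, we are reading the uninjected side. That avoids needle injury and most direct drug exposure, while commissural connections can carry increased activity across. Hyperactivity is therefore a reasonable mediator, though we infer it from the treatment. Early c-Fos staining or recordings in a few extra animals would confirm that the left dentate responds at this dose and age.

We could conclude that subconvulsive kainate brings more alpha cells into division in the ageing contralateral dentate gyrus, raising labelling about 2.5-fold and supporting recruitment by neuronal hyperactivity. Omega cells remain largely quiescent, with no detectable response in this window. We could not say that they are incapable of responding, or that the extra divisions yield neurons. The design is reasonable for your question.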